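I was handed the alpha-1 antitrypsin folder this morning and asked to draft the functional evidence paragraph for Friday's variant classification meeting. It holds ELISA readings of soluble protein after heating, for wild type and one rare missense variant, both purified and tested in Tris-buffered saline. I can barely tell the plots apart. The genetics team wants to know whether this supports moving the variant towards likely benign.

These numbers come from heating dilute protein and spinning out whatever aggregates. But antitrypsin is made inside crowded liver cells, where self-association is favoured, so matching plots could conceal a real defect. I need wild type and variant heated side by side, both in buffer and in 30% Ficoll to mimic crowding. I'll scale each curve to its matching cold control, fit the midpoints, and test whether the variant falls further below wild type in Ficoll. Until then, my paragraph will say that stability is unresolved and cannot support a benign call.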